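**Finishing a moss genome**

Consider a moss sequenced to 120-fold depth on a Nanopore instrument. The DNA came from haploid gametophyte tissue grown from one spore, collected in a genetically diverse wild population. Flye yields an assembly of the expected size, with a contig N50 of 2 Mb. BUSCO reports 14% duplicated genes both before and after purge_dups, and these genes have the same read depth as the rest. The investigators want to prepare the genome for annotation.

In a heterozygous diploid, duplication that survives purging can mean that two alleles assembled separately and broke the contigs. The remedy then is to remove the alternative allele's reads and reassemble repeatedly. This culture, however, is haploid and descends from one spore, so it contains no alternative alleles. Its duplicated genes, each at full depth, are best read as real paralogs, and filtering their reads could erase them. Keep the existing assembly, screen it for contamination, polish with all the reads, scaffold if needed, and annotate both copies as usual.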